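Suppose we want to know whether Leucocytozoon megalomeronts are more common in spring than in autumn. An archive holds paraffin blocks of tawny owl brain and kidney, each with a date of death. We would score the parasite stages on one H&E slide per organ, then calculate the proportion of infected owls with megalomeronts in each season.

Each score comes from one slice. A thick-walled profile lacking a central body can arise from a megalomeront cut off-center, or from a vessel enclosing apparent meronts, as seen with lSTAL5 in very few tawny owls. Pooling them could distort seasonal proportions.

The first origin predicts an enlarged host nucleus elsewhere, so search further levels. The second predicts vascular features, so seek a lining, blood or branches, and stain adjacent sections for smooth muscle actin.

Count megalomeronts when that nucleus appears within one enlarged cell. Without it, tally intravascular clusters where wall staining and morphology agree, and list the remainder as undetermined.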